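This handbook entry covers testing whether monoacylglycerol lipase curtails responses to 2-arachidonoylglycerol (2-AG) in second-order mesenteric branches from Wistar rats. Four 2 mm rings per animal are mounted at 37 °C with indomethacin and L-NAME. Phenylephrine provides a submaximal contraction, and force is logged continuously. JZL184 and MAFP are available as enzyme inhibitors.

1. Start with only 300 nM JZL184 or 30 nM MAFP, given 40 minutes before 2-AG. Covalent binding makes these levels effective, whereas the 1–10 µM familiar from biochemistry can relax rings directly and be mistaken for enhancement.

2. Before collecting curves, run contracted rings with inhibitor alone beside vehicle for the full recording period. The cutoffs are only loosely established. Lower the inhibitor if force sags, because more phenylephrine merely masks the problem. Repeat after changing vessel, species or constrictor.

3. Apply 1 nM to 10 µM 2-AG cumulatively. Calculate 100 × (contracted force − present force)/(contracted force − resting force), so rings of different strength are comparable.

4. Compare curve areas unless responses plateau, since pEC50 needs a defined maximum.

5. Require enhancement by both drugs, with none for anandamide, because MAFP also inhibits other hydrolases.

6. If enhancement is missing, extend incubation or assay enzyme activity before increasing the concentration. Forty minutes does not guarantee complete inhibition.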